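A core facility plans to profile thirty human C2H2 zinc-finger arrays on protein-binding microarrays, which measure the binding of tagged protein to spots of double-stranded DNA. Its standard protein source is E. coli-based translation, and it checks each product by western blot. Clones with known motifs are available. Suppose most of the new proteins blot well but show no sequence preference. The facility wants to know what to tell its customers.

**1. Would those slides show that the proteins lack specific binding?**

They would not. In bead-based SELEX, which enriches bound DNA over repeated rounds, human C2H2 arrays yield motifs under a fifth of the time from E. coli-based translation and around half the time from wheat germ extract. Failures there often blot normally. That gap is not established for microarrays, but if it carries over, the facility would dismiss real binders.

**2. How can the facility find out?**

It should make about twelve C2H2 proteins with known motifs in both systems. It should assay them together in duplicate, with identical eGFP fusions, slide design, detection and washes, plus an eGFP-only control. The score is the number of expected motifs recovered.

**3. What should follow from the scores?**

If both sources fail, the facility should inspect detection, washes and the DNA on the slides. If wheat germ clearly wins, it should switch. Otherwise it should keep its current source. In every case, it should report proteins without motifs as unresolved.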